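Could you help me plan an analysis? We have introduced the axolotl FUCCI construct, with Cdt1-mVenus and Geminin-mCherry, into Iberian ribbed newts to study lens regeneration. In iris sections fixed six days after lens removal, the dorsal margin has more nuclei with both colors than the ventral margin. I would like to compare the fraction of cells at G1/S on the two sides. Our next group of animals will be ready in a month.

First, film cultured newt cells through a whole cycle. In axolotl cells, this construct gives both colors at G1/S and again from G2/M through mitosis, so your dorsal excess could include cells about to divide. Results elsewhere are mixed, and newts may differ.

If you see only the G1/S overlap, score conventionally. If you see two, call your existing counts "G1/S or G2/M" and treat the next animals as follows.

1. Give EdU until fixation for longer than G2 plus M, but not so long that labeled daughters reach G1/S. This is the crucial choice, because a short pulse leaves both groups blank. The axolotl spinal cord estimate of 9 hours is only a starting point for iris.
2. Set aside mitoses by chromatin condensation. Score the remaining double positives as G1/S if unlabeled and G2/M if labeled.
3. Expect EdU in mitoses and most mCherry-only nuclei. Label longer if mitoses lack it, and more briefly if many mVenus-only nuclei have it.
4. For each margin separately, multiply the double-positive fraction by its unlabeled share to obtain G1/S.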